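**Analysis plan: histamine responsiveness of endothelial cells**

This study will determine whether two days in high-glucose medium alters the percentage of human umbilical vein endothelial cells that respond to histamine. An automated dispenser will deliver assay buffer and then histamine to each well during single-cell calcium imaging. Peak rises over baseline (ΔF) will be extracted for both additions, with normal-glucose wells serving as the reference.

Every well's responder threshold will be capped at one value, C, fixed before group comparisons above pooled reference-well buffer noise and below clear histamine signals. Histamine responses will count when ΔF exceeds min(well buffer mean + 3 SD, C). Without this cap, any glucose-induced sensitivity to dispensing would put real signals into the control, raising thresholds and hiding responders. Buffer responses above C will form a separate outcome. Because the rule comes from neuronal cultures, we will verify that noise and signals separate and that conclusions withstand varying C.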